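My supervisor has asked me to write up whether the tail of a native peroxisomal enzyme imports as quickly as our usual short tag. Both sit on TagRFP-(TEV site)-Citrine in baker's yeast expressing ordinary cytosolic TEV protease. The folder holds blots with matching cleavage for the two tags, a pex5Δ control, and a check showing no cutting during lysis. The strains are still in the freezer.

If I dashed off "equally fast", I could be calling a tie between tags that differ tenfold in import before cleavage. That conclusion requires the reporter to be safe once inside. Yet peroxisomes take up folded proteins with passengers, and TEV probably enters on the linker it is about to cut. This is an inference, but neither control excludes it, since one abolishes import and the other only tests the extract.

So I'll thaw the strains and find the TagRFP. If it is diffuse, cleavage came first. If it is peroxisomal, import came first, whatever happened later.

I need equal reporter expression, a roughly hundredfold protease series and a zero. On the confocal, Citrine should stay punctate, with TagRFP joining it at zero protease. Choosing a shared level where both red pools are measurable, I'll use Citrine to outline peroxisomes and take B as peroxisomal over cytosolic mean red, each minus background. Then f = Bv/(Bv + 1 − v), with peroxisomal volume fraction v about 0.0085, estimates the share imported first. The write-up waits for those values.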